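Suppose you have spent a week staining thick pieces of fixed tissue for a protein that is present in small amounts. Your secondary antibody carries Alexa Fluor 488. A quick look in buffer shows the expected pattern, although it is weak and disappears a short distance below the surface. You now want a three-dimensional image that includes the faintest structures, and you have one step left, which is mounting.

Many of you would reach for RIMS. Its main ingredient, iohexol or Histodenz, dims xanthene dyes, and your dye is one. The more you add, the less you see, and other iodinated contrast agents share the problem. So cut the iohexol and recover the refractive index another way. Soak and mount your tissue in OPTIClear, which drops it from at least 80% to 32% w/v and adds 25% thiodiethanol and 20% N-methylglucamine at pH 7-8. You will still lose some brightness, so image a spare piece before and after, keeping the settings fixed.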